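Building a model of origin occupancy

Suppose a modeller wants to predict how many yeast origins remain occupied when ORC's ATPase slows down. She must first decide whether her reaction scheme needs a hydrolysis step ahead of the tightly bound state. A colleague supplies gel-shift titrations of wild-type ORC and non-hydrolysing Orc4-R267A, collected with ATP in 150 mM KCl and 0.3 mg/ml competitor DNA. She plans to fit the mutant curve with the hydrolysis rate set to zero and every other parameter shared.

Stringent gel shifts of Orc4-R267A reflect two losses, because the complex neither hydrolyses ATP nor gains DNA affinity from it. Wild-type binding rises some sevenfold with ATP, while the mutant stays near the unstimulated level, however normal its footprint looks in milder conditions. A fit that changes only the hydrolysis rate must explain both losses with that rate. It will favour a spurious hydrolysis step and predict that origins empty as the ATPase slows.

The modeller should instead request wild-type titrations with ATP, ATPγS and no nucleotide, the last pretreated with apyrase. She should convert the single-ORC bands to shifted/(shifted + free) and use the ATPγS curve as her hydrolysis-suppressed condition, after confirming that little analogue was consumed. If the two nucleotide curves roughly coincide, as expected, nucleotide binding alone should lead to the tight state in her scheme. The mutant needs its own affinity parameter.

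Its defect is established for just one yeast origin, so mutant lanes with and without ATP are worth adding. Dissociation rates require separate chase measurements, since equal occupancy can conceal different lifetimes.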